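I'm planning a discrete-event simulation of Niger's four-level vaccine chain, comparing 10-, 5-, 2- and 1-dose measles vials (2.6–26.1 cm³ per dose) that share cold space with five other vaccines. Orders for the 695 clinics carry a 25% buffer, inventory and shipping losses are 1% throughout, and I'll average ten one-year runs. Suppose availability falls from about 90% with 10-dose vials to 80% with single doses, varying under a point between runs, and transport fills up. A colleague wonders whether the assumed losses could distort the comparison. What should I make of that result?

Take it as a real result of the model: single-dose vials cost about ten percentage points of availability because their bulk overloads the cold chain. The assumed losses are very unlikely to change that conclusion.

To distort the comparison, those losses would have to be large or fall much more heavily on one vial size. Yours are 1% in every scenario. Even compounded over storage and shipping at successive levels, they remove only a few percent of doses, well within the 25% ordering buffer. Losing a 10-dose vial does cost more doses at once, but 1% of vials is still 1% of doses on average. Replacing them adds a few percent to the volume ordered, which could nudge both availability figures down where trucks are full, with little effect on the gap.

Compare that with the change you are testing. Going from 2.6 to 26.1 cm³ makes each measles dose ten times bulkier. Even if half the doses in 10-dose vials were discarded after opening, single doses would still need about five times the space per child. Once transport fills, orders arrive incomplete, and all six vaccines compete for the space available.

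The gap is also more than ten times the variation between runs, so chance is no explanation. You can report that, at the modelled capacities, switching to single-dose vials lowers availability from about 90% to 80%, with transport as a bottleneck.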